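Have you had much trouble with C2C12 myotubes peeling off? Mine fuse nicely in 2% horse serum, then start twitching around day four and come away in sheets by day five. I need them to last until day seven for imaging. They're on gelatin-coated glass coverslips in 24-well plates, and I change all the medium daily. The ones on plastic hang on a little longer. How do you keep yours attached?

I don't culture cells myself, but this is a well-known C2C12 problem. Twitching myotubes pull themselves off rigid surfaces, and plain gelatin holds poorly to glass. Your best bet is to move to tissue-culture-treated, polymer-bottom imaging plates with a thin Matrigel coat, diluted about 1:50 in cold medium and left for an hour at 37°C. Laminin at 10 to 20 micrograms/mL is a good alternative.

If you need glass, anchor the coating. Acid-wash the coverslips, then use poly-L-ornithine followed by laminin, or crosslink your gelatin with 0.5% glutaraldehyde for about 15 minutes, quench with glycine and wash thoroughly. Glutaraldehyde adds autofluorescence, so check a blank coverslip first.

The full daily changes probably help start the peeling. From day three, replace only half the medium, prewarmed and added slowly down the wall, using a pipette instead of the aspirator. Starting differentiation at around 80 to 90% confluence also helps, because an overgrown layer lifts as one sheet.

If they still come away, suppress the twitching from day three or four with about 1 micromolar tetrodotoxin, or 10 micromolar para-aminoblebbistatin, which avoids ordinary blebbistatin's blue-light toxicity. Contraction contributes to sarcomere maturation, so skip this if that is what you're studying. In that case, use a gelatin hydrogel crosslinked with microbial transglutaminase, which can hold myotubes for weeks. Cast it thin enough for your objective's working distance.

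For the next run, compare two or three surfaces with gentle feeding, and fix a spare set on day four as insurance. Sheets are also easily lost at fixation, so skip the PBS rinse and add an equal volume of warm 8% paraformaldehyde straight to the medium for 15 minutes.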